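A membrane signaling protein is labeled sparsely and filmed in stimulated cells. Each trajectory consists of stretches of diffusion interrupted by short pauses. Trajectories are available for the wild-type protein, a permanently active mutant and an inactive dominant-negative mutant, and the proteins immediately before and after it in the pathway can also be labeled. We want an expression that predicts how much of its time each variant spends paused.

Begin with what the camera records, which is position. A molecule can pause whenever it binds something slow, whether or not that binding transmits a signal.

1. Divide the total tracked time t among the free, activator-bound and effector-bound states. Call their shares p₀, pA and pE, which sum to one.
2. Let fᵢ be the fraction of time trapped while in state i. That state contributes a trapped time of t × pᵢ × fᵢ.
3. Add the contributions and divide by t. The trapped fraction is T = Σ pᵢfᵢ = p₀f₀ + pAfA + pEfE.
4. Notice that ranking by activity considers only the last term. It assumes that the activator contributes nothing.
5. Suppose free molecules rarely pause. An active mutant that mainly binds effectors has T ≈ pEfE, while an inactive mutant that clings to its activator has T ≈ pAfA.
6. The inactive mutant therefore pauses more whenever its pA, divided by the active mutant's pE, exceeds fE/fA.

After EGF, the KRAS activator SOS1 can be trapped about twice as much as the effector BRAF. An inactive mutant then needs only a little over half as much bound time to come out ahead. This probably explains why KRAS S17N, which grips its exchange factor tightly, can exceed both oncogenic and wild-type KRAS.

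To use the expression, estimate fA and fE by tracking both partners under the same stimulation and at matched times. With 33 ms frames, start with tracks of at least ten frames and count stays of five or more frames within a 50 nm radius, checking this against localization precision. Take serum-starved wild-type as the low reference.

The prediction is rough, because a partner's overall trapping only approximates that of the complex. Findings also differ among laboratories, and weak recruitment may erase the activator term. Check your system by measuring GTP loading, imaging mutant and activator in two colors, and seeing whether activator depletion reduces trapping.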